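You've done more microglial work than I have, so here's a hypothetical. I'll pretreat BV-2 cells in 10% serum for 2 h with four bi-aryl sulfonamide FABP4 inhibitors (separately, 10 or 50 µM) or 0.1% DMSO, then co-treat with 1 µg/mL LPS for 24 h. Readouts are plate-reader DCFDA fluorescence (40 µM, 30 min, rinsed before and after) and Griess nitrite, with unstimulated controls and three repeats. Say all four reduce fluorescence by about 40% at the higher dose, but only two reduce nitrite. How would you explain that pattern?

Let's trace where each signal comes from. Nitrite accumulates in the medium over 24 hours, mostly from induced iNOS. DCF fluorescence is a final snapshot of dye uptake, ester cleavage and oxidation in whatever cells remain attached. The two needn't move together.

Could we simply be killing cells at 50 µM? We would need to lose roughly 40% of them, and an early loss that large should lower nitrite too. Two compounds leave nitrite intact, which argues against toxicity as the shared explanation. It remains possible for the two that lower both signals, but their fluorescence falls no further than the others', so we have no sign of extra killing.

Then there are the rinses. BV-2 cells attach loosely, and late detachment could lower fluorescence while sparing nitrite already made. However, vehicle wells get the same rinses, so all four compounds would have to cause a similar, substantial extra loss. That is less likely than a shared effect on oxidant production, and a nuclear count after the read would check both this and cell killing.

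Could the compounds interfere with detection? Rinsing removes most of the material that might quench DCF or absorb its light. The Griess reagent already contains a large excess of sulfanilamide, and a sulfonamide group isn't the part that reacts, so 50 µM inhibitor is unlikely to compete. Spiking nitrite into compound-containing medium would confirm that.

We'd therefore read the pattern as all four lowering LPS-associated oxidant activity, with only two also suppressing nitric oxide output. Oxidants from mitochondria and NADPH oxidase are regulated partly separately from iNOS, so a 40% fall needn't reduce nitrite. The two broader inhibitors may achieve greater free exposure or have an additional action on iNOS induction or activity. We'd measure iNOS protein next, and use FABP4 knockdown before assigning either effect to that target.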